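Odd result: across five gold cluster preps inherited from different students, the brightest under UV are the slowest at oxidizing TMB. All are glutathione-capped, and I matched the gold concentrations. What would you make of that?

That trend makes chemical sense. Bright glutathione clusters usually owe their emission to a dense, rigid gold(I) thiolate shell, while TMB oxidation needs accessible gold. Better coverage would give more light and less catalysis.

Check who added NaOH before heating, too. The usual luminescent recipe stays near pH 2, while growth near pH 10 gives much more active clusters of similar size and ligand content.

The duller explanation is leftover glutathione in the bright preps, which reduces blue TMB and often causes a lag. Wash all five identically on 3 kDa filters, rematch the gold, and compare initial rates at the same acidic pH. If they converge, it was purification.

If the trend survives, measure emission at matched excitation absorbance and look for a shoulder near 520 nm, since the dim preps may have aged into larger particles. Five inherited samples are only suggestive, so make a fresh series varying synthesis pH and the glutathione to gold ratio separately, and see whether either trades brightness for activity.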